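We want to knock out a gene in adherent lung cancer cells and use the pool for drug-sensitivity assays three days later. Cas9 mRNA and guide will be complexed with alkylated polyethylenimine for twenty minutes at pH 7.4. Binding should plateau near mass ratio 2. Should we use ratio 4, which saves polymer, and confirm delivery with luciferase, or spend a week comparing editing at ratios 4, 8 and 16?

The first option stays near the least carrier that will hold the cargo, and judges it by signal strength. But particles can be completely loaded before there is enough carrier to keep them from gathering into large aggregates. These probably settle on the cells, so a strong signal can be a sign of an excessive dose.

At ratio 4, luciferase might look superb while the pool enters your drug assay already injured, distorting its apparent sensitivity. Nor need the brightness buy much. With this kind of carrier, several times more reporter can come with only modestly more editing.

Spend the week, and add sizing to it. Low ratios can aggregate, and so transfect more strongly and kill more cells than much higher ones, even with nearly all the RNA enclosed and a zeta potential above +40 mV. Keep the RNA dose fixed, and measure each diameter at twenty minutes, ideally in medium as well. If ratio 4 is around a micron, mix the same amounts at pH 5.4, with buffer-only and polymer-only controls. A smaller size and improved viability would implicate aggregation. Treat that mainly as a diagnostic, since acidic mixing can nearly halve editing. For the knockout itself, take the dispersed, well-tolerated ratio that edits best.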